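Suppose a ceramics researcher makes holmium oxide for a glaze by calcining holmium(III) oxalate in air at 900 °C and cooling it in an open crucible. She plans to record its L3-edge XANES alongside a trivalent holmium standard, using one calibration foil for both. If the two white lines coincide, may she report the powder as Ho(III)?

An L3 white line arises when X-rays promote 2p electrons into empty 5d levels, so its energy depends on how the other electrons screen the core. Adding a 4f electron to a lanthanide lowers the line by 7–8 eV. Adding a 5d electron has much less effect, amounting to about half an electronvolt in reduced holmium tris(C5H4SiMe3).

It follows that an approximate match to a trivalent standard can have two readings, Ho(III) or Ho(II) with a 5d electron. Where both are chemically plausible, peak position is weak evidence. For that organometallic complex, one separates them by checking the second derivative for a trivalent shoulder just below the peak.

The second reading, though, requires a way of making Ho(II), which takes a powerful reductant and strict exclusion of air. This powder starts as a trivalent salt and is both heated and cooled in air. It never meets reducing conditions, so only the first reading remains.

She should align the scans by the foil, normalize them and compare the maxima. If they coincide, she should report Ho(III).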